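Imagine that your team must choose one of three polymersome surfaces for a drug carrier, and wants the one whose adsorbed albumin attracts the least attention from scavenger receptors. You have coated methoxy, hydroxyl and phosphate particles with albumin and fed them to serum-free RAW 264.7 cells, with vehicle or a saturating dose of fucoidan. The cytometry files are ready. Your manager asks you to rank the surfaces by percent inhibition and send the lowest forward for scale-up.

A quick ranking could award first place to a surface that the receptors recognize perfectly well. Percent inhibition assumes that fucoidan only takes uptake away. Yet in these cells, without serum, a saturating dose can increase uptake of bare polymersomes with any of these surfaces. Add that gain to a real blockade, and you may see no change at all.

So before choosing, run each surface both bare and coated, with and without fucoidan. Remove the matching cell-only background. Within every biological replicate, divide median fluorescence with fucoidan by that with vehicle, and call the result R. Then compare coated with bare by testing the coating-by-fucoidan interaction on log fluorescence.

Which candidate do you want? Similar rises in both forms give no evidence of recognition. A bare rise with a coated fall supports recognition, and a bare rise with a flat coated response may conceal it. You can summarize with R(coated)/R(bare), but that assumes equal enhancement and is unvalidated. Check your finalist by receptor knockdown before you commit to scale-up.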